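Co-expressing a kinase is meant to phosphorylate a peptide fused to its binding protein, ready for crystallography. The enzyme probably also modifies the connecting linker, which can occupy the binding groove and be modelled as the peptide.

Chemical footprinting should cut DNA only at selected bases. It also cuts the thymine substitute aminoallyl-dU, by an unknown mechanism, producing bands that mimic guanines. Each treatment reaches an unplanned site.

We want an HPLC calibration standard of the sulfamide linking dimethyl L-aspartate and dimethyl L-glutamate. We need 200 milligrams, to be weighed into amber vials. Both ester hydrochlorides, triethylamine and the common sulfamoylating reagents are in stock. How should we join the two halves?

These partners have vulnerable positions besides those being joined, and forcing conditions could change them unnoticed. Their α-carbons correspond to the linker. Inversion there would leave less correct standard than we weighed.

Heating a sulfamoyl oxazolidinone with excess base can give diastereomers even by published procedures, probably through deprotonation. The evidence is limited, but prefer to keep heat and base apart.

1. Heat one hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, at 60 °C for 24 hours. Trap the acidic gases.
2. Evaporate, extract with ether, filter and concentrate.
3. Add 1.1 equivalents of the other salt in ice-cold dichloromethane, then about 2.1 of triethylamine. Stir for 30 minutes at room temperature.
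4. Wash with acid and chromatograph. Check crude and purified material for doubled NMR signals, and quantify any second set.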